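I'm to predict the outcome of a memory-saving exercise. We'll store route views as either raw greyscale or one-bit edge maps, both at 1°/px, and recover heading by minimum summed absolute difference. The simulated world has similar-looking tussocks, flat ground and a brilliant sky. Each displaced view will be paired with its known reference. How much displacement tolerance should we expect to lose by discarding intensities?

Similar tussocks might cause the wrong memory to be retrieved, but the pairing is given.

However, this compression throws away a strong nuisance along with the information being valued. When both go together, the benefit of one loss can hide the cost of the other, or make it look like a gain.

Edge maps discard the sky's brightness along with the plants' shading. Raw views keep it, and probably end up tracking nearby skylines that shift readily. So I expect edges to come out ahead, and we'd be tempted to report that discarding intensities improves navigation.

The real trouble would be a baseline hobbled by bright sky. With sky pixels zeroed, intensities can do about as well as edges at 1°/px, so my tentative prediction for a fair test is a tie. I'll mask both views, confirm that sky-to-terrain contrast shrinks, and report raw greyscale alongside. Any gain or loss from edge maps gets measured against the sky-adjusted pixels.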